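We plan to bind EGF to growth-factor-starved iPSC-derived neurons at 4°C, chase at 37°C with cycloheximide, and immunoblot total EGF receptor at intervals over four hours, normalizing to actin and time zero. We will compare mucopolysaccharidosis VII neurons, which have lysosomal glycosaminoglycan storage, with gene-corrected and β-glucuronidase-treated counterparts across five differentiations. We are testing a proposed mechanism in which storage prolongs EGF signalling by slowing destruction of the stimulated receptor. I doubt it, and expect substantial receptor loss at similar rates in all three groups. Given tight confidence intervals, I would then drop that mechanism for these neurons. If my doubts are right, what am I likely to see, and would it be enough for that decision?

If you're right, I'd expect the receptor band to fade along overlapping curves in all three groups, so let's think about what could produce that picture if you were wrong.

The cold step synchronizes binding, but it also stalls transport and can depolymerize microtubules. Those should recover early in a four-hour chase, and chilling won't remove the storage. Starvation stimulates autophagy and lysosomal activity, but it can't supply the missing β-glucuronidase. Cycloheximide cuts off new proteoglycans, yet the existing load still has no enzyme to clear it. So the contrast between your groups should survive all three treatments. Actin is long-lived enough to serve as the denominator, too.

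Could the band vanish while the receptor keeps signalling? Internalized or recycled receptor still runs at full length in a total lysate, so losing it requires proteolysis. Fragments might linger in a sluggish lysosome, but they're sealed away from the cytosol. Storage could prolong signalling by some other route, though that isn't the mechanism you're testing.

Now, cycloheximide also exposes ordinary receptor turnover, and it can activate stress pathways that internalize the receptor without ligand. That matters because you're blotting the whole pool while asking about the stimulated part. If the cold-bound EGF drove little degradation, you could get three tightly matching curves from background loss alone. I'd expect EGF-driven loss to be much faster, but you haven't given a basal rate for these neurons, and neither rescue group would tell you, since both get the same drug. Parallel wells without EGF would settle it.

So I'd run it with that one addition, a matched cold step and cycloheximide chase without EGF in each group. If the loss is substantially EGF-dependent, and your intervals across differentiations exclude a meaningful slowing, drop that mechanism for these neurons.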